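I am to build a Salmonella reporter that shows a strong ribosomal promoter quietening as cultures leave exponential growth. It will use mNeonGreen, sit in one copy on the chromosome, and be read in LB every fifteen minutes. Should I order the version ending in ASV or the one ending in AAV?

AAV's reputation was earned in a different kind of construct, and benchmarks carry their original conditions with them. Neuroscientists meet this when a faster calcium indicator gives smaller peaks, so that the old indicator's norms make healthy animals look impaired.

My inherited norm is plasmid-borne GFP, which promises more light than one copy may deliver. AAV could leave an active promoter looking silent, probably by having the scarce protein destroyed before it matures.

I'll order ASV. Although nominally slow, it can give mNeonGreen, which is unusually tag-sensitive, a half-life of about an hour. Since labs disagree, I'll compare it with nonfluorescent cells and an untagged reporter at the same locus, then time its decay after arresting translation.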